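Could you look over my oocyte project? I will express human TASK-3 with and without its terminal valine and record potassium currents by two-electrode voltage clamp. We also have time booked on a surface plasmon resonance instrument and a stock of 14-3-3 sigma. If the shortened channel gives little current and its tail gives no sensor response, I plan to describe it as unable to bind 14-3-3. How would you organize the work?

That description would write off a tail that still binds. Once phosphorylated, the deletion binds isoforms other than sigma only severalfold to roughly twentyfold more weakly than the parent, mostly at low micromolar concentrations. It is also phosphorylated poorly, which current recordings cannot distinguish from lost affinity.

Immobilize synthetic parent and deletion phosphopeptides in parallel, with unphosphorylated peptide as the reference. Titrate several isoforms and compare their equilibrium responses. Separately, run tagged channels from the oocytes on a Phostag gel, with and without phosphatase. Report affinity by isoform and phosphorylation as two separate results.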